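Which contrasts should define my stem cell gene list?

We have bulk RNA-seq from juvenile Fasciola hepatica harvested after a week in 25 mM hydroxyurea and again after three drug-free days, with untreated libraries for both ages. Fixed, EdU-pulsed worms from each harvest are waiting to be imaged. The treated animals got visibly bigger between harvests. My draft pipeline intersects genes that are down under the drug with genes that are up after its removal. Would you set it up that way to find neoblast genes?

I would drop the second filter, since it probably removes the genes you want. After that exposure, flukes can enlarge within three days while their proliferating cells remain depleted. Your intersection would favour growth genes and genes released from drug stress.

Image the fixed worms first, and express their EdU counts relative to untreated worms of the same age. Next, calculate log2(treated/untreated) for each gene separately at each harvest. Find nanos and argonaute in those two contrasts. If labelling and both markers are still depressed at the later harvest, select genes that are down at both times by amounts resembling the markers. Do not demand that their fold changes equal the fall in nuclei. Follow up the best hits by in situ co-localisation.

Persistent low expression is a prediction from limited cell-count evidence, and it says nothing about longer washouts, so let your images decide. An "up after removal" filter belongs only in an experiment where you have seen EdU labelling return, which may take a gentler dose or more time.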